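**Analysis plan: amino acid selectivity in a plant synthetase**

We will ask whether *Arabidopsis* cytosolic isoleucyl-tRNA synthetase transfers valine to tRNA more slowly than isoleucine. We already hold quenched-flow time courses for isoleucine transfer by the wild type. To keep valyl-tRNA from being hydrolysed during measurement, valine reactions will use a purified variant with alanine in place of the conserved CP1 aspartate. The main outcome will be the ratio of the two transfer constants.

**Primary comparison.** Both constants will be measured in the variant, and selectivity will be calculated as k(Ile, variant)/k(Val, variant). Although remote from the synthetic site, the substitution may itself slow transfer. If it slowed both substrates threefold, using our wild-type isoleucine value would suggest threefold discrimination where none existed.

**Sampling.** Evidence from other orthologues is too sparse to predict this enzyme's behaviour, so we will allow for anything up to about fivefold slowing. For each amino acid, preformed enzyme-bound adenylate will react with limiting labelled tRNA for three and forty wild-type half-lives. The background-corrected ratio of early to late product, f, gives a provisional k = −ln(1 − f)/t, where t is the earlier time. Further samples will fall at 0.25, 0.5, 1, 2 and 4 times 0.693/k.

**Fitting and reporting.** We will accept a single-exponential fit if the curve reaches a plateau and its rate is unchanged at twice the enzyme concentration. The mutation's own effect will be reported separately as k(Ile, wild type)/k(Ile, variant).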